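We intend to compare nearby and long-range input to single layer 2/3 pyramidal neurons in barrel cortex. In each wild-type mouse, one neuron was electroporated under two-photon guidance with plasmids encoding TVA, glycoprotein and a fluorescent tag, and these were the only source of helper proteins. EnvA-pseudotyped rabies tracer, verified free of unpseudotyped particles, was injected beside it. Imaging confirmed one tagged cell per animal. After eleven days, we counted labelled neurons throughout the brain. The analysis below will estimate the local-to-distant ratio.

The question to settle before counting is whether neighbouring cells could have taken up tracer directly. That happens when a Cre-dependent helper virus infects a whole patch of tissue and leaks TVA in cells lacking Cre. Such experiments need time-matched no-Cre controls, whose counts are deducted from the local totals.

Here the receptor gene was delivered to just one cell by pipette. The neighbours carry no helper construct that could leak, and entry through unpseudotyped particles has been checked separately. That source of false local inputs is absent, so the standard analysis applies.

We will score every tracer-positive neuron other than the starter as a labelled input. Using a boundary fixed before counting, we will classify each as local or distant and divide the mean local count by the mean distant count, deducting nothing. Resampling whole animals will give an approximate confidence interval, and individual counts will be shown alongside it. We will present the result as a ratio of labelled partners, because the tracer reaches only some of a neuron's inputs and may favour certain types.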